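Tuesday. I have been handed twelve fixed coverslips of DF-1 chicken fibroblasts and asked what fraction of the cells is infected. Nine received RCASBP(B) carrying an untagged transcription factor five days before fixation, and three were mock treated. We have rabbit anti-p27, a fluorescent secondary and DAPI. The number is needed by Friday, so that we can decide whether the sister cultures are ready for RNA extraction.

Can I trust p27 here? It misleads in embryos from ordinary flocks, where endogenous proviruses make Gag in some individuals and a few negative controls cannot vouch for the rest. There I would detect the subgroup-specific envelope instead. But these are DF-1 cells, derived from line 0 chickens, which lack those loci. Any specific p27 signal comes from our vector, so the usual stain will do. I will stain all twelve coverslips, set the threshold on the mocks, and divide p27-positive cells by total DAPI nuclei in randomly chosen fields.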